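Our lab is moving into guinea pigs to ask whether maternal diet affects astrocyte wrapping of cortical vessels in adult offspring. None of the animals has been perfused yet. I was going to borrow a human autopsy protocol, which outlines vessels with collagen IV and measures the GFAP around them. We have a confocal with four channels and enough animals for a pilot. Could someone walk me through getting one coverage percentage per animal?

First establish whether collagen IV shows all your vessels. It may be adequate in human tissue, but in perfusion-fixed adult rats the segments with most GFAP often stain faintly or not at all, including in healthy brain after pepsin. Excluding them makes coverage read low. The evidence is narrow and does not cover guinea pigs, so use your pilot as follows.

1. Pick an independent vessel label before perfusing. In mice, a cold-perfused fluorescent dextran–acrylamide cast marks nearly all vessels and spares GFAP, whereas tomato lectin may mark under two thirds of their area. Support for that ranking is also limited.
2. Make sure the label withstands processing and can be followed through thick GFAP sheaths.
3. Check GFAP staining against conventionally fixed animals. This is particularly important with fluorescent gelatin, which can leave mouse GFAP uneven and reduced in area.
4. Generate the vessel surface entirely from the independent channel. Borrowing GFAP to complete it would make the measurement circular.
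5. In every diet group, compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments, matching depth and caliber. A larger fraction in the rich segments means you have the same problem.
6. Measure how far clearly apposed processes lie from the vessel label. Choose your contact distance from this and hold it constant.
7. For each animal, calculate coverage = 100 × surface within that distance of GFAP / total vessel surface.
8. Do the calculation again with only collagen-positive segments. The difference estimates the bias, which need not be equal across diets.

Avoid calling any gaps absent basement membrane, since poor antibody access is a possible, untested explanation. Normal coverage also does not guarantee normal endfeet. Cross-check with electron microscopy for swelling and with immunoblots of isolated vessels, bearing in mind that their GFAP content reflects expression and attachment strength as well.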